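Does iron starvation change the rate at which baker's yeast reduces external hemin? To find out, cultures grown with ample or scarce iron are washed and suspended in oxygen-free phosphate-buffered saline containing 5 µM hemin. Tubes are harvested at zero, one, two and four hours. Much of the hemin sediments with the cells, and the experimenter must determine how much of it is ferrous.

Most people would first reach for the 40% pyridine reagent used to measure total heme. On whole yeast, it causes the 557 nm peak to keep growing, so reduction caused by extraction gets credited to the living cells. Membrane damage is the suspected cause. Pyridine at 10–20% gives a fairly constant peak despite the alkali, although the evidence is limited and repeat scans should confirm it.

Extraction should therefore be a short rinse. Under anaerobic conditions and without ferricyanide, disperse the pellet in 600 µL of 10% pyridine in 0.2 M NaOH. Allow 1–2 minutes, then centrifuge at top speed. Once the cells are removed, adjust to 20% pyridine by blending 500 µL of extract with 125 µL of the saline and 375 µL of 40% pyridine in 0.2 M NaOH.

Scan a sealed 900 µL portion four times within 15 minutes, and again after adding 10 µL of 0.5 M dithionite in 0.5 M NaOH. Express the initial baseline-corrected A557 as a percentage of the final value. The slopes of this percentage against harvest time show whether iron starvation matters.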